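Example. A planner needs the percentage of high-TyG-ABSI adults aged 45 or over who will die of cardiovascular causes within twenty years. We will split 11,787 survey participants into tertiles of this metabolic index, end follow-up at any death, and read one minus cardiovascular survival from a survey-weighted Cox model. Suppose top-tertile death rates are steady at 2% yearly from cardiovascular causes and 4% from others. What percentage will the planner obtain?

The Cox model treats deaths from other causes as censored, so its survival curve reflects only the cardiovascular rate. At 2% yearly for twenty years, the cumulative hazard is 0.40, and one minus survival is 1 − exp(−0.40), or about 33%.

Does it matter that the censored people have died? For comparing cardiovascular death rates among those still alive, it does not, and the cause-specific hazard ratio between tertiles remains valid. But the planner wants a proportion of the starting population, and this calculation behaves as though someone who died of cancer in year five could still die of a heart attack in year fifteen. The error would be small if other deaths were rare or the period short. Here they are twice as common as cardiovascular deaths and accumulate for two decades.

Together, the two causes remove people at 6% yearly, so the proportion dead by twenty years is 1 − exp(−1.20), or about 70%. Cardiovascular causes account for two in every six of those deaths, giving about 23%. We should therefore estimate the survey-weighted cumulative incidence, either with the Aalen–Johansen estimator or by combining Cox models for both causes.

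The planner will obtain about 33%, but the percentage who will actually die of cardiovascular causes is about 23%, an overstatement of roughly 100 deaths per 1,000 adults.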